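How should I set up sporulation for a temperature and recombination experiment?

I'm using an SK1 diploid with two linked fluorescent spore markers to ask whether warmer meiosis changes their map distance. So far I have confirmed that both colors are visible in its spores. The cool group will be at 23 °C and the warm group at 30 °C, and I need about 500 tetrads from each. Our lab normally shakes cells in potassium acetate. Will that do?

Best answer: Shaking in acetate is the standard approach, and its weakness is that it can almost stop yielding spores near a strain's upper temperature limit. That happens around 37 °C for SK1, or around 30 °C for cold-tolerant *S. uvarum*, and in those cases acetate agar is the first thing to try. Your warm group is SK1 at 30 °C, a routine sporulation temperature for that strain. Go ahead with your flasks.

1. Pick at least three independent colonies and grow each overnight in 5 mL YPD at 30 °C.
2. Dilute into your usual pregrowth medium, such as 1% yeast extract, 2% peptone and 1% potassium acetate. Shake overnight at 30 °C.
3. Pellet the cells, wash with sterile water and resuspend in 1% potassium acetate at an OD600 of roughly 1 to 2. Supplement for any auxotrophies.
4. Split each culture between 23 °C and 30 °C. Fill the flasks to about a tenth of their capacity and shake vigorously, matching volume and speed so that aeration is comparable.
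5. Look at a sample daily and harvest once the proportion of asci levels off in both groups. Expect this within a few days, with the cooler flasks possibly lagging.
6. Make two counts of 200 or more cells per flask. Calculate efficiency as asci / (asci + unsporulated cells), and record the four-spored fraction separately. Dividing 500 by that fraction tells you how many cells to image.
7. Image undigested asci so that sister spores stay together. Accept only those showing 2:2 segregation of each color, because a spore that has lost its signal can look recombinant.
8. Digest a separate sample and dissect around 24 tetrads from each temperature to check spore survival.

Finally, calculate map distance for each replicate and compare the temperatures. Keeping both groups in the same liquid medium makes that a fair comparison.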